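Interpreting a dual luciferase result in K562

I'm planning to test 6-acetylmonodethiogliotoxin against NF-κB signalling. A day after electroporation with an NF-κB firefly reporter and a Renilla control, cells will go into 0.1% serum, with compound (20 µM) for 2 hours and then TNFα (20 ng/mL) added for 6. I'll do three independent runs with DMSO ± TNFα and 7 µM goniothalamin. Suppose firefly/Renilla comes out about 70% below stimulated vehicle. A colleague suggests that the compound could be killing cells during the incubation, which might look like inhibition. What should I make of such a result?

Let's start with what makes the light. Firefly reports enzyme made mostly after TNFα arrives, while Renilla reports constitutive expression in the same transfected population. If we simply lose cells, we lose both signals, and the ratio changes little.

Now suppose the compound does nothing to NF-κB. Could dying cells still give us a 70% drop? They could if they stopped making protein while retaining older Renilla, and low serum adds some stress. But most reporter-bearing cells would have to shut down early in an eight-hour exposure, and K562 cells are fairly resistant to rapid apoptosis. This analogue also lacks the disulfide bridge behind much of gliotoxin's toxicity. Since Renilla turns over within hours, damage on that scale should visibly lower its raw counts, which we will already have.

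We could also be inhibiting firefly enzyme directly. That would require substantial inhibition after dilution into assay reagent, and we have no particular reason to expect it. Adding compound to lysate from stimulated vehicle cells would check this quickly.

So, provided TNFα induces well, goniothalamin suppresses the response and raw Renilla stays near vehicle levels, we should read the result as inhibition of TNFα-induced NF-κB reporter activity at 20 µM. Killing is an unlikely explanation, and a parallel viability reading at eight hours would document that. Only a marked fall in Renilla or viability would send us to lower doses before making the claim. We would then use IκBα degradation and p65 translocation to locate the affected step.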